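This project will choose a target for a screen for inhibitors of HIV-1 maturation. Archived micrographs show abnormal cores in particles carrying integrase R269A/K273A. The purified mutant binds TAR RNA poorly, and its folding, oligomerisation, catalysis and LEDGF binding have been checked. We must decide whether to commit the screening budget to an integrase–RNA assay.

**Rationale.** The decision assumes that RNA loss causes the abnormal cores. However, the same C-terminal domain (CTD) residues bind host INI1/SMARCB1, which our controls do not examine. R269A/K273A and K264A/K266A each impair both interactions similarly.

**Primary analysis.** We will measure GST-CTD binding to biotinylated TAR and His-SUMO-INI1(183–304) in parallel Alpha assays, using subsaturating concentrations and about 100 mM NaCl. Retained binding will be (mutant − background)/(wild type − background). W235F will control for retention of both interactions, and W235E for loss of both.

**Confirmation.** We will fit reciprocal competition curves with wild-type CTD, including an unrelated stem-loop, perform full-length pull-downs, and immunoblot equal amounts of archived virion lysate for INI1.

**Decision rule.** A mutant will count as RNA-selective only if RNA binding falls while INI1 binding stays near wild type, judged against replicate variation and W235F. We expect ours to fail. In that case, the micrographs justify targeting the shared surface, and we will budget to test hits against both partners. Naming RNA as the cause will require a separating mutant, which we lack, or independent evidence.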